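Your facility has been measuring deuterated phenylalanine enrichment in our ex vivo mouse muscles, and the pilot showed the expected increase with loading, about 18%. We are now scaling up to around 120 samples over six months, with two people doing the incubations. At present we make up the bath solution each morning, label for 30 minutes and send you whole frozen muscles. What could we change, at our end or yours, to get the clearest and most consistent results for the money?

The best investment is consistency at the bath, since incubation usually adds more variation than the mass spectrometry. Make one batch of concentrated salts and freeze single-use tracer aliquots from one lot. Add bicarbonate, calcium and glucose fresh, then check pH and temperature after gassing.

If your bath is Krebs buffer, consider trying a few pairs in ready-made high-glucose DMEM before scaling up. It saves daily mixing, and Krebs can mask the synthesis response to stretch in mouse EDL. Yours already responds, so switch only if the result is clearer, allowing for DMEM's 0.4 mM unlabeled phenylalanine.

Pair each loaded muscle with its contralateral control, and have one person handle both. Split every treatment group between operators and across months, and compare a few practice pairs first. Fix the time of day, feeding state, resting length and delay before labeling.

Keep the 30 minutes and tracer concentration, since the pilot worked. An hour would help only if enrichment were near our quantification limit. Rinse in ice-cold buffer, blot, trim off tendons and sutures, and freeze promptly, recording the exact labeling time. Send a frozen bath aliquot from each day, plus a few unlabeled muscles for background.

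At our end, we should run blinded batches with pairs together, the same standards and a pooled muscle control. Measuring tissue free phenylalanine enrichment in a subset would show whether loading changes precursor labeling. If it does, we should measure it throughout; otherwise, bath enrichment is the cheaper option.

Send us the pilot pairings so we can check your sample size, allowing for an effect below 18%. Extra animals will buy more than duplicate injections.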